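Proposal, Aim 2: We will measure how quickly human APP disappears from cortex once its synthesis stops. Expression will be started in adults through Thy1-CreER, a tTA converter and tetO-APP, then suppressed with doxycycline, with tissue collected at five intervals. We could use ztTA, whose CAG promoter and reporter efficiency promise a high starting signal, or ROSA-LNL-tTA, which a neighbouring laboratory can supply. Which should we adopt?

Review: The promised signal is extrapolated from one element's behaviour in different company. Such forecasts can miss entirely, because a pathway of consecutive switches yields nothing if even one stays off.

Here the converter must activate tetO-APP under an inducible driver, which reporter brightness doesn't establish. Without starting protein there is no decay curve, and blank samples after doxycycline might even pass for rapid clearance.

Adopt ROSA-LNL-tTA. It raises total APP two- to threefold in this cross, while the nominally stronger ztTA can leave cortical transgene undetectable. That difference has no established cause and rests on a single laboratory's experience. Add a milestone that allows for outright failure: before breeding the time course, examine about four induced triples, with untreated and genotype controls, two weeks after tamoxifen. Require a clear 6E10 band, run beside a positive lysate, and measure the starting level with Y188.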